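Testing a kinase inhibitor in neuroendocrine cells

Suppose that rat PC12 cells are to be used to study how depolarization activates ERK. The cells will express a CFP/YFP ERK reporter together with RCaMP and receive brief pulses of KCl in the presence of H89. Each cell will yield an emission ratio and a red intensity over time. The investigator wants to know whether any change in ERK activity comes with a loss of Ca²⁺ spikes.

An indicator can fall silent while the events it monitors continue. This happens in KCl-pulsed MIN6 cells, where H89 abolishes the RCaMP response but the high-affinity indicator YC-Nano50 still registers spikes. For PC12 cells, begin by comparing identical pulses with and without the inhibitor. If RCaMP shows a spike at every pulse, it has answered the question of whether spikes occur.

If the treated trace goes flat, prepare parallel cultures expressing RCaMP and YC-Nano50. These must lack the ERK reporter, since both it and YC-Nano50 use CFP and YFP. Repeat the same stimulation with and without H89, supplying the drug ahead of the first pulse and after every washout. Both indicators should track the untreated pulses. Score a spike whenever YC-Nano50 rises with a pulse, recovers, and exceeds the change caused by exchanging buffer alone.

A response in YC-Nano50 alone is reported as continued spiking, of undetermined size, in parallel cells. If both indicators are silent, verify that YC-Nano50 is not saturated at rest, and then report no detectable spikes.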